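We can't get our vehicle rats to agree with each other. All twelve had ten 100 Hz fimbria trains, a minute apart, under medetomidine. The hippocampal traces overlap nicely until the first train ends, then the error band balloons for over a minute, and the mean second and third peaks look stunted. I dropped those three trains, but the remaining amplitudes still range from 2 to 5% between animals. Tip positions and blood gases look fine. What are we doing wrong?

You're probably averaging two response states. The first train can trigger afterdischarges in only some rats, prolonging their first response and making the next two look stunted. Their late hippocampal responses also tend to be larger, so dropping three trains won't fix it.

- Plot each rat against its initial baseline without high-pass filtering. If first-response recovery times form two clusters, label sessions prolonged or brief. The error band should shrink within each class.
- Confirm with hippocampal recordings covering both patterns, since BOLD is indirect and sedation can hide seizures.
- Average trains five to ten per rat and compare treatments within class, examining the first train separately. Classify every scan afresh and blind, as rats can switch. Report counts and pooled results too, since treatment may alter afterdischarge probability.
- To avoid afterdischarges in future, shorten the trains or use about 70 to 80% of each rat's afterdischarge threshold, measured several days earlier.
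- If there are none, suspect unequal recruitment and set currents from individual evoked-potential curves. Keep the time since starting medetomidine fixed too.

Some of that 2 to 5% spread may be ordinary variation, so compare runs before and after injection within each rat, checking that their classes match.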